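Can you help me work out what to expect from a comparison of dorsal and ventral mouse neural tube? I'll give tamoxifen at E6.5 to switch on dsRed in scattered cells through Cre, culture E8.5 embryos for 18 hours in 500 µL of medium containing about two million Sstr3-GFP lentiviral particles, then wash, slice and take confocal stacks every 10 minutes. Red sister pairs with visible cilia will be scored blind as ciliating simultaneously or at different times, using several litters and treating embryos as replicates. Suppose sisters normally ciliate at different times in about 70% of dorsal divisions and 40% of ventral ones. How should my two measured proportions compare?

Sstr3-GFP is an overexpressed ciliary receptor, and at high levels it can lengthen or distort cilia. Could it change your comparison? It would have to alter the lag between sisters enough to change their category, and erasing a 30-point gap would take a strong or region-specific effect. Sisters generally inherit the same integrated virus and similar amounts of marker, both regions receive the same construct, and 18 hours allows limited accumulation. You are also scoring when cilia appear, so extra length matters little.

Expect the dorsal proportion to be clearly higher, at roughly 70% against 40% ventrally, or about 1.75-fold, with sampling scatter between embryos.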